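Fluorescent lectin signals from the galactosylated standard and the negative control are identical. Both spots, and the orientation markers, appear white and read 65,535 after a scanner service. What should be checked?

Check the detector gain and laser power first. A reading of 65,535 is the ceiling of a 16-bit image, so the spots are saturated and any difference between them is hidden. The service probably reset the settings or increased the scanner's sensitivity.

- Compare the PMT gain or exposure, laser power and automatic gain setting with a scan from before the service. The old values may now give brighter images.
- Rescan the same slide at low gain, then increase it until the brightest assay spots read about 40,000 to 50,000 with no saturated pixels. Lower the gain before changing laser power, and limit repeat scans to avoid bleaching.
- Look at the background in the raw TIFF. If bare glass also reads near the maximum, or lowering the gain does nothing, check the filter selection and call the engineer about a filter, light leak or detector fault.

If the standard and negative separate, save those settings and use them for every slide being compared. Saturated values cannot be recovered by adjusting contrast, so keep the slides dry and dark for rescanning.

If the two still match once they are on scale, titrate the lectin down and run no-lectin and competing-sugar controls to distinguish autofluorescence, nonspecific binding and real glycan binding to the negative.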